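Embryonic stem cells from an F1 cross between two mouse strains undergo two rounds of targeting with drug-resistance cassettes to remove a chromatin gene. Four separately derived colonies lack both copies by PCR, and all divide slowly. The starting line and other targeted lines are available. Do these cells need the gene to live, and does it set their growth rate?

Every colony has passed through both targeting and survival. Suppose a fraction f of nulls acquire loss of heterozygosity (LOH) and survive with probability a, while the rest survive with probability b. Among colonies, the LOH fraction is fa / [fa + (1 − f)b]. As b approaches zero, this approaches one, however rare LOH was. Matching colonies therefore establish neither dispensability nor the cause of slow growth.

So sequence parent, nulls, and control edits. Across all parental heterozygous sites, find runs where alternate/total reads approaches 0 or 1. Controls estimate f, and an excess in nulls suggests selection. Extensive LOH in every null leaves both questions open.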